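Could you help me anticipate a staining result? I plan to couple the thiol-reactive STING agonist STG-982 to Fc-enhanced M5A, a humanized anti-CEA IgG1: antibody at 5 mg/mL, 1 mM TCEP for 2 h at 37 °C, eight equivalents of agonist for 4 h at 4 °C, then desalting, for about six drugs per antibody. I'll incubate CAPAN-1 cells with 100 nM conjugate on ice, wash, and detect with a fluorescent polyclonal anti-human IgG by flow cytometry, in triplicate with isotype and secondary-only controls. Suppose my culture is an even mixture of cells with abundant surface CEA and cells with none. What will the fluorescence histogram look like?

You should see two peaks, each containing about half the cells. The CEA-negative cells will overlap the isotype and secondary-only controls, while the CEA-rich cells will form a well-separated bright peak, roughly one to two decades higher, depending on your fluorophore and settings.

Each cell binds antibody according to its own surface CEA, and 100 nM should be at or near saturation for a high-affinity, bivalent antibody such as M5A. Staining on ice limits internalization, so the conjugate stays accessible to the secondary. The Fc enhancement should add little background because these epithelial cells lack the Fc gamma receptors found on leukocytes.

Could reduction and six attached drugs weaken binding enough to merge the peaks? That would take a very large loss of affinity. Under your conditions, TCEP opens the exposed interchain disulfides, which lie away from the antigen-binding loops. The buried disulfides within the variable domains remain intact, and noncovalent contacts hold the chains together. Even a severalfold drop in affinity would leave most CEA occupied at 100 nM, and a polyclonal secondary recognizes too many epitopes for the drugs to mask appreciably.

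The bright peak should therefore sit close to where unconjugated M5A would put it. It may be broader and shorter than the negative peak because CEA levels vary between cells, but a gate in the valley should give about 50% positive in each replicate.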